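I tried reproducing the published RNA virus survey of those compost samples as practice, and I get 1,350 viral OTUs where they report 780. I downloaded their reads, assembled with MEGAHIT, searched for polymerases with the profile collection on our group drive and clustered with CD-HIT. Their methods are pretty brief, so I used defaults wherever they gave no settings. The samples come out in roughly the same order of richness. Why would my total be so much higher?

Most likely you and the authors are counting different things as an OTU. A similar richness ranking suggests that you have recovered the same biology, with a clustering or filtering difference inflating every sample.

Check clustering first. CD-HIT defaults to 90% identity, which means quite different things for proteins and nucleotides, and its default global identity can leave partly overlapping fragments in separate clusters. Surveys variously use 90% or 75% amino acid identity across the RdRp, or 95% nucleotide identity over 85% of the shorter contig. Also confirm that you pooled all samples before clustering, since adding up per-sample totals counts shared viruses repeatedly.

Length filtering is the next suspect. MEGAHIT keeps contigs down to 200 bases, whereas many surveys require 1 kb or a nearly complete polymerase domain. Without that filter, several fragments of one virus each become an OTU.

Then look at the profiles on your group drive. They may be newer or broader than the authors' set, giving you real viruses they missed, or include models for other proteins, such as helicases or reverse transcriptases. Find out what is in the collection and tally OTUs by best-matching profile. If you used hmmsearch, its default reporting E-value of 10 is far too permissive, so refilter at 1e-5 or 1e-10. If Pfam's PF05919 or PF00680 supplies many OTUs, a stricter cutoff may not be enough, because the alignments behind these RdRp profiles have included reverse transcriptase relatives. BLAST those hits against known RdRps and reverse transcriptases together, including group II intron proteins, and drop any that match a reverse transcriptase better.

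The quickest way to separate these causes is to download the authors' representative sequences, if deposited, and search yours against them. Several of yours matching one of theirs indicates fragmentation or finer clustering. Sequences with no match point to filtering or search differences, and BLASTing twenty will give you a feel for whether they are viral. Their shortest sequence also hints at their length cutoff.

If nothing was deposited, try 500 and 1,000 base cutoffs with the OTU definitions above, which needs no reassembly, and ask the authors for their commands. Avoid tuning until you hit exactly 780, since several different combinations could get you there.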